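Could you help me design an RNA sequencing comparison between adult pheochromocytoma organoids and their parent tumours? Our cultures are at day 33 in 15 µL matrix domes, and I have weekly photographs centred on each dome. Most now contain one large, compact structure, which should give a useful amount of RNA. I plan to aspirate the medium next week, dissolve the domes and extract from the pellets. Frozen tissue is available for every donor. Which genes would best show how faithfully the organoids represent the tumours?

A single compact mass often arises in these cultures when mesenchymal-looking cells form a web inside the dome and contract at around four weeks. Organoids can develop separately, outside the matrix, from about two weeks. Your photographs could have missed them, and your extraction could profile the dense cluster under the wrong name. Marker expression would not reliably reveal the mistake, because both express similar markers.

Settle what you are collecting first. Before the next feed, tile each entire well at 4×, including the dome's depth, and examine structures at 10× or 20×. The pattern has little evidence behind it, so check your own wells and review earlier photographs for a contracting web. Stop aspirating, remove medium by hand, and inspect it for loose organoids.

At harvest, retain the medium and rinse organoids from the surrounding floor. Only then dissolve the dome, keeping dense clusters and any inside organoid-like structures as separately labelled samples. Rescan to check recovery.

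Compare each fraction with its tumour, starting with synaptophysin, chromogranin A, SOX10 and nestin. Expect chromaffin markers to be weaker in culture.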